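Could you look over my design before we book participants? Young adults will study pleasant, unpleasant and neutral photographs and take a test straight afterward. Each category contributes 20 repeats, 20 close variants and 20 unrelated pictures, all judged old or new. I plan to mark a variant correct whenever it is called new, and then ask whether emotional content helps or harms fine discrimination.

Your marking rule gives full credit on a variant to someone who cannot recall the original at all. A poorly retrieved category could thus come out on top, reversing your conclusion about emotion. Let people also answer "similar," defined for everyone as resembling a studied photograph without being identical. Within each person and category, take the proportion of variants called similar and subtract the proportion of unrelated pictures called similar. Compare your categories on that difference. Tally "new" answers separately, since pooling them with "similar" would bring the ambiguity back.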